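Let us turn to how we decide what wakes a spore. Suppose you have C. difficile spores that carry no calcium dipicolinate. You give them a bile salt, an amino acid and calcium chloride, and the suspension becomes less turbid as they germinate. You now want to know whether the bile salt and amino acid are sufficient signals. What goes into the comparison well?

Leave out the calcium chloride, and leave the buffer untreated. Calcium signals at hundreds of micromolar to millimolar levels, but germination also appears to need a few micromolar, probably as a cofactor, although no target is known. Remove everything and you confuse those roles. If spores germinate with no added calcium, the signal is optional.

Test depletion separately. Titrate EGTA up to 50 micromolar, take the lowest blocking dose, and add back equimolar calcium. Even partial rescue supports a trace requirement, provided that much calcium alone does not stimulate.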